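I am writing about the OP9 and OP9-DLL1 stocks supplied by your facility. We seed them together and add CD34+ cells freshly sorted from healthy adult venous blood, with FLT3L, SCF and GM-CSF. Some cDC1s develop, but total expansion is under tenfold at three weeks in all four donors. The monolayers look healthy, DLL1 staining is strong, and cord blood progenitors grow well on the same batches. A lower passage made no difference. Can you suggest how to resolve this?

The likeliest limitation is that non-mobilised adult blood progenitors can grow poorly on OP9 feeders alone. Your cord controls and passage comparison suggest the stocks are fine.

I would replace the parental OP9 with human bone marrow mesenchymal stromal cells (MSCs) to support growth, keeping OP9-DLL1 for the Notch signal. This can raise yield roughly tenfold, but results vary between labs, so test it alongside your current mixture.

Plate 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-DLL1 (30 Gy) per round-bottom 96-well in IMDM with 10% serum and 50 µM β-mercaptoethanol. Next day, wash gently and add 1,000 freshly sorted progenitors, with FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5. Culture for 14 to 21 days, changing half the medium weekly. Seed directly, as these cells can fail to expand in cytokines alone.

Three other factors could contribute on your current feeders:

- Strong Notch signalling can restrict growth. Compare your mixture with one OP9-DLL1 cell per three OP9 cells, and with OP9 alone.
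- The cytokines may not suit adult cells. Try FLT3L at 100 ng/mL with SCF and TPO at 20 ng/mL, and compare 1 with 10 ng/mL GM-CSF.
- Sorting may be costing viability. Check survival the next day against cells enriched only with beads.

Start by splitting two donors between MSC and OP9 mixtures in the same medium, each at two feeder ratios. Compare CLEC9A+ CD141+ cells per original CD34+ cell, since percentages can hide a gain. If yields remain inadequate, leukoreduction cones or mobilised blood will provide far more starting cells.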